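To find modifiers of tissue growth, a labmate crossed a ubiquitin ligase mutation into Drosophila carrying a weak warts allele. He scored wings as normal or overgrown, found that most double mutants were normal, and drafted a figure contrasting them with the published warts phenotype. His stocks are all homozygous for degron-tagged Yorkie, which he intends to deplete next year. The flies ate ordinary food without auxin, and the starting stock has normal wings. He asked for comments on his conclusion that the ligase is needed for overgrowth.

The conclusion has to wait for two missing genotypes: warts flies with tagged Yorkie, and double mutants with untagged Yorkie.

The tag should be read as an allele of yorkie. Degrons can lower protein levels without auxin or TIR1, sometimes by roughly a factor of ten. Because Warts acts by restraining Yorkie, a reduced supply might build a normal wing yet be unable to drive overgrowth. The tag would then matter only in the mutants, however uniformly the stocks carry it. I recommend the following revisions.

1. Raise those two genotypes first, then extend the comparison to wild type, both single mutants and the double, each tagged and untagged, under the same conditions.
2. Quantify Yorkie in tagged and untagged wing discs of the same stage, without induction. Probe for Yorkie itself so that both forms are detected.
3. Take the fraction of normal-winged double mutants and subtract the fraction among warts single mutants with the same yorkie allele. Use independent crosses to estimate uncertainty.
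4. Match the claim to the outcome. Suppression in untagged flies supports the ligase's role. Suppression in tagged warts flies identifies the tag as a modifier. Suppression seen only with both changes must be attributed to the pair.
5. If Yorkie is reduced, bring it back to normal, which should restore overgrowth. Alternatively, reduce untagged Yorkie to a similar level, which should mimic the tag.

If untagged double mutants remain overgrown, the ligase may still take part. Removing it could stabilize another substrate that enlarges wings independently. Where there is a plausible candidate, retest with that route switched off.

How often tags cause such large losses is not well established, and many cause none. If Yorkie abundance and the mutant wings are alike with and without the tag, he can interpret the crosses in the usual way.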